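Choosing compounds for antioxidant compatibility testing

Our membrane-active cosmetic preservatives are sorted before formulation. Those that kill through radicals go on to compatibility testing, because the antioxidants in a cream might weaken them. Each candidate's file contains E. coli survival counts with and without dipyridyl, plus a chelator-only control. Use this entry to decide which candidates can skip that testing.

1. Never exempt a candidate merely because rescue failed. Dipyridyl that is tolerated alone can amplify a preservative's radical signal, DNA damage and lethality.
2. Pair counts with hydroxyphenyl fluorescein cytometry for solvent and candidate at 0, 250 and 500 µM dipyridyl. Published findings conflict, so each candidate needs checking.
3. Require baseline fluorescence with continued killing in co-treated cells, because otherwise radicals remain possible contributors.
4. Before exempting it, confirm undiminished anaerobic killing without chelator, because this tests the need for reactive oxygen independently.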